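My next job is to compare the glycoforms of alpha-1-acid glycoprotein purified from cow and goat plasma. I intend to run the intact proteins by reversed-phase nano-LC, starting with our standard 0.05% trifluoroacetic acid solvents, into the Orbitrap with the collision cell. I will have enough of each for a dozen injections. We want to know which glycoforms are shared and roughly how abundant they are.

With so many glycoforms, I can't afford extra peaks from trifluoroacetic acid (TFA) adducts. My reflex would be in-source collision-induced dissociation (CID), which works for some glycoproteins. But with human chorionic gonadotropin (hCG) it can leave the adducts unchanged at maximum voltage, a failure known from one setup and still unexplained. Halving TFA improves hCG signal without removing them.

All Ion Fragmentation (AIF) in the collision cell is the better lead. At the 10 eV minimum on an Exactive Plus, it cuts the adduct-to-parent ratio of abundant hCG alpha glycoforms about tenfold. That isn't established for my proteins, so I need my own comparison.

First, I will inject the cow sample with no dissociation, with in-source CID and with minimum-energy AIF, keeping the column and source fixed.

Second, I will pick strong, medium and weak glycoforms and record each parent's intensity. Adducts lie n × 113.993/z higher, where n is one to three and z is the charge. I will divide adduct intensity by parent intensity in each run. If adducts are negligible and signal is adequate without dissociation, I can stop and change nothing.

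Third, I will look for movement towards fewer sialic acids, 291.095 Da each, since AIF isn't known to preserve proportions. Natural glycoforms have the same spacing, so only a shift from the undissociated run counts.

Fourth, if adducts still interfere and I can spare resolution, I will keep AIF and replace all the TFA with 0.05% difluoroacetic acid (DFA). For hCG, this makes adducts mostly undetectable, while an equal blend leaves them. I will search at n × 96.002/z and reselect charge states, expecting a rise of about one. Going to 0.1% DFA restores hCG separation but loses some weak glycoforms, which I need.

I will confirm the choice on the goat sample, then run both species under the most helpful conditions that leave their patterns unshifted.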